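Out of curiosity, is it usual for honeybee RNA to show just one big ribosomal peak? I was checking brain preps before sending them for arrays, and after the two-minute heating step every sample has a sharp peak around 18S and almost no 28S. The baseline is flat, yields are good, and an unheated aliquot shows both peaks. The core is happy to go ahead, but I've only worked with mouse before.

Yes, that is normal for honeybees and most other insects. Their 28S rRNA has a "hidden break", leaving two pieces held together by base pairing. Heating separates them, and both run close to 18S. Your flat baseline and two peaks in the unheated aliquot indicate intact RNA, so go ahead with the arrays.

For future preps:

1. Skip heating the QC aliquot if you want to see both peaks, and treat all samples alike.
2. Don't apply mouse cutoffs for RIN or the 28S:18S ratio, because both assume an unbroken 28S.
3. Look for real degradation as a broadening main peak, a raised baseline or a smear of smaller fragments.

Save a heated and an unheated trace from this batch as your reference for good bee RNA.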